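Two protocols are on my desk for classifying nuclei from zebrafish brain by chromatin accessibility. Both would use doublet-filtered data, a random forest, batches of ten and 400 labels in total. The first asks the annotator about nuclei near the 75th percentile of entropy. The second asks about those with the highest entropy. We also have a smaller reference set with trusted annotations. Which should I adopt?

The first feels prudent, because it stays away from the end of a ranking, where oddities collect. But one score can be high for both junk and the most useful examples, and avoiding the end discards them together. Staying within a narrow band also throws away the broad coverage that makes random sampling respectable.

For me, the junk would be leftover doublets, and the useful examples would probably be rare neurons and nuclei between similar types. With cleaned single-cell expression data, the moderate rule falls below random selection, while the extreme rule rises above it. Nobody has confirmed why, and accessibility data are sparser, so I can't be certain that the order holds. I do suspect that the first protocol would spend 400 labels on a poorer model than no strategy would give.

I'm provisionally choosing the second. Artifacts should be dealt with by the doublet filter, and by looking at each batch and rejecting doubtful nuclei one by one. The labels should go to the ten most uncertain nuclei, with retraining after each batch. To confirm the choice, I'll simulate both protocols and random selection on the reference set, at equal budgets over about ten train-test splits, and adopt the second if it leads on held-out balanced accuracy.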